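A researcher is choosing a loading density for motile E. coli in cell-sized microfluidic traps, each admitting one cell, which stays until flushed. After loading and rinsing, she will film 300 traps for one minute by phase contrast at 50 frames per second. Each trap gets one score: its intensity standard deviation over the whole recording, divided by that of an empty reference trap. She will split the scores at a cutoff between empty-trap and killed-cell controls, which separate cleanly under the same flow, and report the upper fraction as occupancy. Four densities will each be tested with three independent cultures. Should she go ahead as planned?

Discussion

The quantity needed is the fraction of traps holding a cell, so the test is whether anything could put an occupied trap below the cutoff or an empty one above it.

Start with cells that stop moving. A score based on fluctuation could miss a bacterium that sticks to the wall or loses motility, which would turn occupancy into a measure of swimming. However, the killed cells already represent that case, and they separate cleanly from empty traps under the same flow. Whether their signal comes from Brownian motion or from jostling by the fluid, swimming is evidently unnecessary for detection. A live cell should generally add fluctuation and land further above the cutoff. Nor must the camera resolve flagellar rotation, since 3,000 frames amply sample the changing position of the cell body.

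Next consider collapsing a whole minute into one number. That would mislead if cells came and went, because a brief visit could score like continuous residence. Here, free cells have been rinsed away and trapped ones stay until flushed, so each trap keeps one state throughout. Since each admits only one cell, higher densities cannot hide doublets in the upper group either.

Then there is the shared reference. Dividing by one empty trap rescales every score in a recording equally, leaving their order and relative separation intact. Lamp flicker and camera noise also contribute to the empty controls, and the observed gap shows that they do not swamp the signal.

Finally, check the counting precision. With 300 traps, the binomial standard error is at most about three percentage points. Three independent cultures per density will reveal variation between preparations, and any difference too small to resolve is unlikely to matter when picking a loading condition.

She should go ahead as planned. The controls cover the hardest cell to detect, and the trap design gives good grounds for confidence that the upper fraction is the occupancy.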